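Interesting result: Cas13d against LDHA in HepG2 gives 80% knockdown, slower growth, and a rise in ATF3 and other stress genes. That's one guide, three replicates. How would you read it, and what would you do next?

I'd read it as good knockdown with a phenotype you can't yet attribute to LDHA. My leading suspicion is collateral RNA cleavage: LDHA is abundant, and Cas13d activated by an abundant target can cut other RNAs, slowing growth and inducing stress genes. Real metabolic stress is also plausible, since LDHA loss can impair NAD+ regeneration, although the remaining enzyme may be enough in normoxia. A guide-specific off-target effect comes third. Three replicates show reproducibility but can't separate these.

I'd proceed in this order:

1. Check the RNA you already have on a Bioanalyzer or TapeStation. Extra rRNA fragments support collateral cleavage, although a clean trace doesn't exclude it. If you have RNA-seq, look for a broad loss of nuclear-encoded transcripts relative to mitochondrial ones.

2. Deplete LDHA another way, which is the most informative experiment. Use two siRNAs at about 10 nM, or CRISPRi, and compare ATF3 and cell counts over three to five days at similar protein depletion. Avoid MTT and ATP assays because you are altering metabolism.

3. In parallel, run two more LDHA guides, a non-targeting guide, and a guide against a highly expressed, dispensable reporter. Stress after reporter targeting implicates Cas13d activity. An effect unique to your original guide suggests an off-target, but agreement among guides doesn't prove specificity, because all can trigger collateral cleavage.

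4. Rescue with guide-resistant LDHA cDNA, confirming protein levels by western blot and lactate output per cell. Restoring growth and lowering ATF3 would argue strongly for real biology. Keep the medium consistent, since pyruvate can mask a redox defect.

If siRNA reproduces the phenotype and rescue reverses it, pursue the metabolism, starting with NAD+/NADH and growth in hypoxia. If only Cas13d produces it, move to siRNA or CRISPRi for this gene. If you need Cas13d, try hfCas13d. Against abundant targets, CasRx and even the high-fidelity DjCas13d can disturb many more genes, and lowering expression may not be enough. That ranking may not hold in every system, so repeat the same controls in your HepG2 cells.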